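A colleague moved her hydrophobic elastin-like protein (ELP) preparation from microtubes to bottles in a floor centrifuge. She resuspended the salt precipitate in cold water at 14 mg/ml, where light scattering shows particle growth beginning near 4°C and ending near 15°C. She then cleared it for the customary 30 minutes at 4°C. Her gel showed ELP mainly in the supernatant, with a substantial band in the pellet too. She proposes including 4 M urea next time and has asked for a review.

The usual response to product in a pellet is to add a solubilizer and keep the spin unchanged, but 4 M urea can push an ELP's transition above 50°C. Her subsequent warm spin could then collect almost nothing.

She should shorten the cold spin first. At 4°C her protein has only begun aggregating, so most remains recoverable, while extra minutes probably sediment more of the early aggregates. As a rough guide, she can expect to lose a fifth in a brief spin and a third in half an hour. Those estimates rest on one construct, and bottles have longer settling distances, so she needs to check her own rotor.

She should spin equal portions for 2, 5, 10, 20 and 30 minutes, keeping acceleration and braking constant and checking sample temperature afterward. Gel bands corrected for dilution and volume give loss as pellet ELP divided by total ELP. She should adopt the shortest run that clears contaminants, warm that supernatant for 30 minutes or until it reaches room temperature, and collect the product for 20 minutes at 25°C.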